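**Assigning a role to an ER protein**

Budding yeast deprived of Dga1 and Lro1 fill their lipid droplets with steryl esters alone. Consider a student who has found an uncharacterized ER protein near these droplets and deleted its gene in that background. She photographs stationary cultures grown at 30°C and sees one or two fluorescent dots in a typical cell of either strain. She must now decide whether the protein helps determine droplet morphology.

A quick verdict of "no role" would mistake an insensitive assay for a normal mutant. With so few small droplets, even the absence of the assembly factor seipin has only a slight effect. The remedy is **24 hours of growth at 37°C**. Steryl ester content climbs, the fraction of cells with three or more droplets roughly doubles, and seipin mutants develop conspicuously tiny and oversized droplets.

Prepare at least three independent overnight cultures each of the parent, the mutant, and a matched sei1Δ or ldb16Δ control. Seed them at OD600 0.1 into inositol-free synthetic medium with 2% glucose. Incubate for 24 hours at 200 rpm, with one set at 37°C and another at 30°C. All strains must reach stationary phase and remain viable, or heat injury will cloud the interpretation.

Label with 1 µg/mL BODIPY 493/503 and record confocal stacks spanning the cells, ideally at super-resolution. After maximum projection, thresholding, and watershed separation, retain objects of circularity 0.8–1.0 and examine the remainder for clusters. Diameter is the major axis of a fitted ellipse. Collect about 1,500 diameters per genotype and counts from at least 100 cells, empty ones included.

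Because opposite size changes can leave the mean unmoved, build histograms with 0.05 µm bins and compare Gaussian with log-normal fits using Akaike's information criterion. The parent is approximately Gaussian, and seipin mutants are not. A negative finding is credible only when the parent gains droplets on warming and the positive control is obviously defective.

Heat also affects phospholipid composition, chain saturation, and diacylglycerol, and the improved detection is known only for seipin complex mutants. An independent test uses cells lacking all four neutral lipid acyltransferases, with ARE1 under galactose control. Add 2% galactose to raffinose cultures and watch droplets emerge. Roughly three quarters of control cells should have them after an hour. Seipin mutants are delayed and have aberrant droplets at 24 hours.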